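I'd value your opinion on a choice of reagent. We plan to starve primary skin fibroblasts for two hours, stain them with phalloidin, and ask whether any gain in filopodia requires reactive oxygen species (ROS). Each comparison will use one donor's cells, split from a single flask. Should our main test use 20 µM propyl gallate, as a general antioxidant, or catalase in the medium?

Donor variation is the usual anxiety with primary cells, but splitting one flask keeps it out of each comparison. What concerns me is reading "no inhibition" as "no involvement" when a reagent may merely exchange one oxidant for another. If the new oxidant reaches the target more easily, the exchange strengthens the signal.

That is probably why 20 µM propyl gallate adds to the filopodia of starved U2OS cells. It is thought to mimic superoxide dismutase, exchanging external superoxide for H₂O₂, which enters readily. Your fibroblasts may differ, but if they behave similarly, you would dismiss a pathway that they really use.

I would make catalase the main test, since it disposes of H₂O₂ itself. First titrate peroxide on fed fibroblasts for two hours, around the 0.2 mM used for U2OS, looking for induction without toxicity. Check that catalase, starting at 60 µg/mL, prevents that effect, and then apply it during starvation. Suppression would point to extracellular H₂O₂, while no change would leave internal ROS open. Use propyl gallate only as a supporting test, in fed, starved and catalase-treated starved cells, where an increase that catalase cancels would count in favour of peroxide signalling.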